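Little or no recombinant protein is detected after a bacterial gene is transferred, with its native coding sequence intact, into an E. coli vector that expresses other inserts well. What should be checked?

Check translation initiation first. With a proven vector, the likeliest problem is that the gene's first codons form RNA structure that hides the ribosome binding site.

Before rebuilding, sequence the plasmid to confirm the start codon, spacing and tag frame, including whether a retained stop codon excludes a C-terminal tag. Then run whole-cell, soluble and pellet samples, before and after induction, beside a working insert, ideally with a tag blot. Work through these causes:

1. Poor initiation leaves cells healthy, with little product in any fraction. Assess the actual leader and coding junction with an RBS calculator, then recode the first 10 to 15 codons with AT-rich synonyms and use the standard start codon. An N-terminal SUMO or MBP fusion is a good alternative.
2. Rare codons matter most when clustered or when the donor's GC content is very different. Try Rosetta 2 or another strain supplying rare tRNAs. Improvement points to codon supply, while failure leaves initiation a suspect.
3. Toxicity shows up as small colonies, plasmid loss or arrest soon after induction. Use fresh transformants, 0.5 to 1% glucose in starters for lac-controlled systems, and tighter control, such as pLysS for T7. For membrane proteins, try C43(DE3) or Lemo21(DE3).
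4. Insolubility puts the product in the pellet, while degradation may give smaller bands or a signal that fades with time. For either, try 18 °C overnight with less inducer (about 0.1 mM IPTG) in a BL21 derivative, and coexpress any obligate partner.
5. Detection can fail if a signal peptide is cleaved along with the tag, or a membrane protein aggregates on boiling. Move the tag to the C terminus or warm samples at 37 °C, respectively.

If growth is normal and all fractions are blank, I would test the recoded start and a fusion side by side. If both fail, check the transcript by RT-qPCR and move to a fully recoded gene or a host closer to the donor.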